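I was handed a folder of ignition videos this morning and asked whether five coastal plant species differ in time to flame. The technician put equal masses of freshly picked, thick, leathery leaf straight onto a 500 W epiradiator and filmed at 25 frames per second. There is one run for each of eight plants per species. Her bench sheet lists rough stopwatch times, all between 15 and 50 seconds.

My first question is whether the heater left any waiting time to measure. With fine grass blades, contact with a disc this powerful can produce a flame as the sample arrives, and the species become indistinguishable. For that material I would want new runs with gentler heating, on mesh about 1 cm above the surface.

Here the shortest time on the sheet is 15 seconds, which makes sense for thick leaves full of water. That is 375 frames, so a few frames of doubt about placement hardly matter. Direct contact has given usable delays, and I have no reason to alter the rig or repeat the burns.

I will score the videos as they are. For each one, I will subtract the landing frame from the first frame showing flame and divide by 25. After plotting the values, I will run a one-way analysis of variance with plants as replicates, taking logarithms if the spread grows with the mean. My report will give species means and confidence intervals, and will state that these were fresh leaves in contact with the disc.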